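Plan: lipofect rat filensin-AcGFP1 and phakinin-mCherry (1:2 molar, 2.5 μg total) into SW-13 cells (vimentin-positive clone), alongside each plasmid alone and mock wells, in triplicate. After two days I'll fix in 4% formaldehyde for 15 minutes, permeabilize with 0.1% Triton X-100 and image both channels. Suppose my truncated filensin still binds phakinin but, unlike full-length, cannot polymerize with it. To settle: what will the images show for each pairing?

Let's follow the proteins from plasmid to picture. Lipofection usually delivers both plasmids to the same cells, though in varying ratios, so we judge the pairings in cells showing both colours. Neither protein makes a proper network alone. Together, the full-length partners can copolymerize, whereas our truncated filensin captures phakinin in complexes that cannot extend. Those sticky coiled-coil complexes are likely to clump.

Where else could they go? These cells contain vimentin, and lens filament proteins can associate with that network. To mislead us, vimentin would have to spread most of the nonpolymerizing material into convincing filaments in both colours. Some decoration is plausible, but these proteins are poor copolymerization partners for vimentin, and they are overexpressed beside their preferred partner. Our single-plasmid wells also contain the same vimentin, so they will reveal whether either protein simply coats it. Full-length filaments may well run alongside vimentin, and we would need a vimentin-free clone to claim that they form independently, but that is a stronger claim than comparing the pairings.

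Next, what gets left behind during processing? We fix before adding Triton, so filaments, aggregates and most soluble protein stay put, and both fluorophores survive brief formaldehyde treatment. Extraction is therefore unlikely to turn a diffuse pool into an apparent network or erase a real one.

We should expect full-length filensin with phakinin to give overlapping green and red cytoplasmic filaments, probably sinuous or bundled, with some clumps in the brightest cells. Truncated filensin with phakinin should give overlapping puncta or aggregates, perhaps over a diffuse haze, without an extended network. Each protein alone should give diffuse signal or aggregates, possibly with some membrane association for filensin or faint vimentin tracing, and mock wells should show only autofluorescence. Both pairings can therefore colocalize, and it is the shape of the shared structures that tells us about polymerization.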